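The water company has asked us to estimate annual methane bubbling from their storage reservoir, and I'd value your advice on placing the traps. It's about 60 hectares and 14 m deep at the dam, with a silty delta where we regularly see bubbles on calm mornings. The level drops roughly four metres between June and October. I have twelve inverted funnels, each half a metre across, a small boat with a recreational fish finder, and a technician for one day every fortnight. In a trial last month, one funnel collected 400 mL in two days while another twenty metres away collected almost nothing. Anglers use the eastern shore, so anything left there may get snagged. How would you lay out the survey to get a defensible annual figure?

I'd use a stratified random layout, weighted towards the delta and the drawdown. Your trial's patchiness is normal, and choosing visible seeps would inflate the estimate.

1. Map depth and bubble plumes with the fish finder on slow transects about 50 m apart. Use this to define zones, since it won't give calibrated fluxes.
2. Place six funnels randomly in the delta, four at shallow to middle depths elsewhere and two in deep water. Agree marked positions with the anglers, or check by sonar that the eastern shore resembles your sampled area.
3. Suspend funnels below floats, with anchors set to the side and line allowing for the four metre drop. Choose replacement sites for any that will strand.
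4. Fit collectors of at least 5 L, since your trial implies 2.8 L per fortnight and drawdown could increase that considerably.
5. Run continuously for a year, recording volume, temperature, pressure and water level fortnightly. Measure methane content in freshly caught bubbles, because standing gas exchanges with the water.
6. Multiply each zone's mean methane flux by its flooded area and duration for each interval, then sum. Keep the zeros, and bootstrap whole traps within zones for approximate uncertainty.

If one trap dominates, borrow a calibrated echosounder to size that hotspot. State that your figure excludes diffusion and outlet degassing.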